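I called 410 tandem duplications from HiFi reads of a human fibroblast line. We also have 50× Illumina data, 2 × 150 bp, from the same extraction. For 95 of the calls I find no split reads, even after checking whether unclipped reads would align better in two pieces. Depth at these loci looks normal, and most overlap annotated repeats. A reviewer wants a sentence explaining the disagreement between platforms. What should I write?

Don't write that the junctions match the reference until you have checked. Expect roughly three quarters of such duplications to have distinguishable junctions, typically crossed by very few correctly sequenced reads. Normal depth hides this, because it includes noisy reads and reads from other repeat copies.

Assemble each duplicated allele from its own HiFi reads, with 2 kb flanks. Keep isolated events with at least three closely matching spanning reads and no residual variants, since consensus errors imitate both novelty and bad sequencing. Then measure two things.

1. Align every 150 bp window crossing a breakpoint to the local reference, with and without the duplication introduced. The fraction scoring better with it is the expected support.
2. Map your Illumina reads to the assembled allele and count those crossing a breakpoint without mismatches or indels. Use your supported duplications as the baseline.

Expected support below 0.3 means an uninformative junction. At least 0.5, with fewer than about five perfect reads, suggests poor sequencing. If both measures are high, inspect alignment and calling thresholds. Give the reviewer the fraction in each class, allowing for junctions with both problems.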